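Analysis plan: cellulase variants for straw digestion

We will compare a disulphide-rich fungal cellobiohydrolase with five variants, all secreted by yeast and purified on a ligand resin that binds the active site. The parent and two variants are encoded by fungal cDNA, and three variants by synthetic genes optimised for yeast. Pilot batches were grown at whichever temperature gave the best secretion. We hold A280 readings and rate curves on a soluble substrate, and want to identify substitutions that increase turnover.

No difference will be assigned to a substitution until the enzymes share a gene background and expression temperature. In an enzyme that folds with difficulty, these can shift apparent kcat severalfold without any amino acid change. Our resin may retain impaired molecules, which would count towards A280. Pilot values will therefore be labelled apparent constants, with mutation and expression conditions confounded.

1. We will rebuild the three synthetic constructs in the parent cDNA, altering only the mutated codons.
2. We will purify the parent after expression at two temperatures suited to our yeast and adopt the one giving higher specific activity, even if it yields less.
3. Every construct will use that temperature and the same strain, induction and purification. Weak secretors will get larger cultures.
4. Each enzyme will be prepared from independent cultures. Effects will be judged against the variation between preparations, because fitting errors do not measure protein quality.
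5. If a suitable titrant is available, we will calculate kcat = Vmax/[active sites] and report [active sites]/[total enzyme]. Otherwise, kcat will remain labelled apparent.
6. Where rates decline at high substrate, we will fit v = Vmax/(1 + Km/[S] + [S]/Ki). If Km approaches Ki or our highest concentration, we will emphasise kcat/Km, since the separate constants will be poorly resolved.
7. Leading variants will be remade alongside the parent at the other temperature, to confirm that their ratio to it persists.

The evidence behind these precautions comes from one protease expressed in bacteria, and misfolding is an inferred cause. Repeating step 2 with independent batches will show whether temperature matters for our cellulase. We will neither borrow a supposedly best condition from another system nor rescale the pilot values with a correction factor.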